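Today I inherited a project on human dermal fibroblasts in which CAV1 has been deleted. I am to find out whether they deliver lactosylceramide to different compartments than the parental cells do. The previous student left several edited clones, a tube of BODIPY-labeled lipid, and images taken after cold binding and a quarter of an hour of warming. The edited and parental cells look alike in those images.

That likeness is only my control. Caveolae are a slow, minor route, so missorting may need hours of lipid excess to show. I will keep 5 µM albumin-complexed probe on the cells for 3 hours at 37 °C, chase without it for 1 hour, and compare the fraction of signal in LysoTracker-positive compartments live. The 15-minute dishes will run alongside and should match. The evidence comes from mouse fibroblasts and labs disagree, so I will check several human clones, varying concentration and loading time separately.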